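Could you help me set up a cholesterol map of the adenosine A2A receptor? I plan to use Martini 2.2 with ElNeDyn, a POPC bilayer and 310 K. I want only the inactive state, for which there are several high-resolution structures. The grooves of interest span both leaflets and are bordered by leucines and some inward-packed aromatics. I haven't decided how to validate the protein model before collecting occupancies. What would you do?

People often object that an elastic network prevents activation, but you want just one state, so that is acceptable.

Think instead about what the network leaves free. Holding a scaffold still doesn't fix the shape of its surface, because anything hinged to it can turn. A test of the scaffold alone will then pass a model whose binding surface is wrong.

Your scaffold is the backbone, and the hinged pieces are those aromatics. In monoamine transporters modelled this way, a tyrosine can rotate out into the lipid and considerably alter cholesterol binding. For your receptor that is only a suspicion. A ring blocking a groove should make it look too weak, while one offering new contacts could flatter it, so your ranking could err either way.

Validate the side chains against the atomistic structure before trusting any occupancy. List the bulky residues in and beside each groove, map the structure to beads, and record each residue's distance from its outermost bead to a core backbone bead. Follow these through a few microseconds. Treat a lasting outward flip as artificial if the crystal structures and atomistic simulations consistently keep that residue inward.

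For those residues alone, add a harmonic restraint centred on the reference distance. Start with k ≈ RT/σ², where σ is the atomistic standard deviation; 0.05 nm gives about 1000 kJ/mol/nm². Restart from the correct orientation, and leave the restraint on until production ends.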